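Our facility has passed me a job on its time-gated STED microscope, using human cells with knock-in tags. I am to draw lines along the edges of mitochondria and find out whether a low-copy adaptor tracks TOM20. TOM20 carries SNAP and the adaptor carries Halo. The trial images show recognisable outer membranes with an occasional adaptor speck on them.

The specks show location, but their spacing largely reflects chance labelling and detection, which pushes correlation towards zero. Gating cannot supply missing molecules. I will move Halo, usually the better-labelling tag, to TOM20 and use STED to define the edge. I will fuse the adaptor to GFP and record it confocally first, then correlate the registered intensities along that edge. The answer will have confocal resolution. Since this choice rests on observed signal quality alone, I will check that my dimmest cells give reproducible profiles.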